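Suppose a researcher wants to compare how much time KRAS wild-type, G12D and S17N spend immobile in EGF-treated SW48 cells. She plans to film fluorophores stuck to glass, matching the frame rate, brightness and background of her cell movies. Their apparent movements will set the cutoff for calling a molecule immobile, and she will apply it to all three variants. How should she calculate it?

The usual approach takes a cutoff from a reference sample, and it goes wrong when that sample's motion is inferred from its activity. S17N is inactive, yet in these cells after EGF it is trapped more than wild-type or oncogenic KRAS. That finding is not uniform across laboratories, so anyone using it as a low-trapping baseline should first compare it with resting wild-type and an active mutant.

Here, however, the reference is dye on glass, whose apparent motion comes from measurement noise.

1. After drift correction, each position carries an independent, approximately Gaussian error with variance σ² per axis.
2. A step is the difference between two positions, so its variance is 2σ² per axis and its mean squared length is 4σ².
3. The probability that noise produces a step longer than c is therefore exp(−c²/(4σ²)).
4. Setting this probability to 0.01 gives c ≈ 4.3σ.

Nothing in this derivation depends on any variant's activity. She should estimate σ from the glass, require several consecutive steps below 4.3σ, and apply that rule to all three variants, including S17N.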